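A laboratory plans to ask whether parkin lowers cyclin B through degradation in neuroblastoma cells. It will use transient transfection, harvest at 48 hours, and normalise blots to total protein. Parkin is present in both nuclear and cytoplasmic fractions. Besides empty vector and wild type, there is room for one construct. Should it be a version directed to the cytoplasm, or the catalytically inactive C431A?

The second option assumes that a small edit has a single consequence. Yet one residue can serve several processes, and when all fail together, the intended one takes the blame. In a bacterial kinase, replacing tail tyrosines to prevent phosphorylation probably also breaks a contact between subunits, making phosphorylation seem necessary for polysaccharide production when it is actually inhibitory.

For parkin, the process at risk is transcriptional repression. In glioblastoma cells, C431S impairs repression of cyclin mRNA as well as ligase activity. C431A in neuroblastoma is untested, but there is reason to suspect that it would make transcriptional control look like degradation.

Choose the cytoplasmic version, made by fusing an N-terminal nuclear export signal to wild-type parkin. In stable glioblastoma lines, this stops repression of cyclins A and B while still lowering cyclin B protein. Revalidate it here by confirming nuclear depletion, equalising expression, and checking that any mRNA repression seen with wild type is lost. If cyclin B protein still falls, a cytoplasmic mechanism is sufficient, and a half-life measurement can establish whether it is degradation. If it recovers, repression is favoured, although export would also remove degradation confined to the nucleus.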